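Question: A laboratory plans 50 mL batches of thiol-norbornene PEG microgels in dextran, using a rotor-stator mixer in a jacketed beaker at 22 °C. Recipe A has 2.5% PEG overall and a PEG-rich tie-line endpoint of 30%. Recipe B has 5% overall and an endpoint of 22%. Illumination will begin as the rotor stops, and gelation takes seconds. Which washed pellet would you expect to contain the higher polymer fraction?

Model answer: The endpoints apply once separation is complete, but the product is locked in moments after intense shear. Shear may carry partly miscible phases some way toward uniformity, and a reaction that outruns their recovery makes that condition permanent.

If the rotor has this effect, the droplets in A shift toward 2.5% PEG and those in B toward 5%. The endpoints favour A and the totals favour B, so relying on the diagram could put the batches in the wrong order.

After vortexing and immediate curing, pellet polymer content is roughly linear in overall PEG and does not follow the endpoint, apparently because the phases partly merge. B is therefore the better bet, though by less than twofold, since that response is less than proportional. A rotor-stator is a different mixer, so the prediction needs a test. Prepare two batches at 3.5% PEG, with endpoints near 18 and 30%, using identical mixing and timing. Compare washed, equally packed pellets by thermogravimetry. Similar values would support designing by overall PEG, with a fresh calibration for this mixer.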